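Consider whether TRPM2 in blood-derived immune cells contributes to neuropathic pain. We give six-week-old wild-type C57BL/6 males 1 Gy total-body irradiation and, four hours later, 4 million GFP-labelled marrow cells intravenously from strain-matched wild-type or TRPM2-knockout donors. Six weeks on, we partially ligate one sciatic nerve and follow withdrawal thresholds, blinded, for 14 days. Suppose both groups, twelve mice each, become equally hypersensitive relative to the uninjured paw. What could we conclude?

Suppose you concluded that blood-cell TRPM2 is dispensable and later proved wrong. The surgery worked, the uninjured paws behaved normally, the testing was blinded, and you may even have seen GFP cells in the nerve. None of that shows that the knockout recipients actually lost their wild-type immune cells.

That depends on the conditioning, and 1 Gy is very little. Marrow replacement in C57BL/6 mice normally uses roughly 9 to 11 Gy. After 1 Gy, much of the host stem cell pool survives and recovers. Your 4 million donor cells then compete with a marrow compartment that normally holds a few hundred million. I would roughly expect donor contributions from a few percent to perhaps 10 or 20%, and waiting six weeks gives them no selective advantage. An immune response to GFP in these lightly irradiated hosts could lower that further.

For a null result to be informative, most of the relevant cells would need to lack TRPM2. Here, probably 80% or more of the monocytes and neutrophils reaching the nerve would be wild type in both groups. Even if TRPM2 in those cells accounted for all the hypersensitivity, a proportional effect would be small, and the host cells might well sustain the full response. Counting GFP cells would also greatly underestimate infiltration.

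You therefore could not conclude anything about whether blood-derived TRPM2 contributes, because equal hypersensitivity is expected either way. First check that 1 Gy is not a transcription error for 10 Gy, and measure the GFP-positive fraction of blood monocytes and neutrophils by flow cytometry in any existing mice. Then repeat with about 10 Gy, possibly split, or busulfan conditioning, confirming roughly 90% donor myeloid chimerism before ligation. Because strong conditioning can promote immune-cell entry into the spinal cord, keep the identically treated wild-type donor group as your comparison.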